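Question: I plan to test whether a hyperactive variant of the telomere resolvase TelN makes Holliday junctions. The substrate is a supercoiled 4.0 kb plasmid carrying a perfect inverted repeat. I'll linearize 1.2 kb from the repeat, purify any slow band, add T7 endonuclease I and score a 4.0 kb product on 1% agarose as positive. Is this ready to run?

Best answer: Your pass criterion was borrowed from asymmetric structures and is being applied to a symmetric one. A diagnostic enzyme may recognise both yet leave different pieces, so a narrow criterion can reject the real thing. Here, a weak 4.0 kb band could make you dismiss a working recombinase.

With hyperactive mutants of the related TelA, such junctions yield mainly single arms, even after mild digestion, as though all four strands were cut. Symmetry may be responsible, although disrupting it centrally is no dependable cure. For TelN, this is only a suspicion.

To settle it, look for 2.8 and 1.2 kb as well as the two-arm products at 4.0, 5.6 and 2.4 kb. Add lanes of undigested slow species and nuclease-treated unreacted linear plasmid. If neither contains arms, accept conversion into arms as consistent with a junction.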